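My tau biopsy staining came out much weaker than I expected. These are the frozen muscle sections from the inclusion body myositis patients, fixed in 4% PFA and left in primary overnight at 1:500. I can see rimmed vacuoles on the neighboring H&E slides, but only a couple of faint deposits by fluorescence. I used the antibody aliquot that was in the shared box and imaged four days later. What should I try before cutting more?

My first suspect is the antibody, either the aliquot or its epitope, so test it on a known positive before using more biopsy. Alzheimer's or tauopathy mouse brain is ideal. Stain it with the shared aliquot and a fresh one side by side, using a secondary you know works, and image the same day. If only the fresh one works, you have your answer. If both fail, check the secondary and imaging settings.

Look up the clone too. Tau staining in inclusion body myositis is sparse and very antibody dependent, and some classic reports used SMI-31, a neurofilament antibody that cross-reacts with other phosphoproteins. A couple of deposits may therefore be a true result. If yours is phospho-specific, use TBS and block with BSA rather than milk.

If brain is bright but muscle stays faint, fixation or dilution comes next. PFA can mask epitopes, and frozen muscle often stains better unfixed or after ten minutes in cold acetone. Try that on any unfixed spares, comparing 1:100 with 1:500. For sections already fixed, try ten to twenty minutes in pH 6 citrate at about 90°C, watching for lifting. Include a section without primary, because lipofuscin and other material in diseased fibers can fluoresce like faint deposits.

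The four-day wait is unlikely to matter if the slides were in antifade, cold and dark. If they weren't, soak off a coverslip in buffer, reapply secondary and image straight away. You can reuse stained slides this way for a fresh primary as well.

I'd also costain one section for p62, using a different host species and channel. It marks these inclusions much more reliably, and vacuoles don't always carry through to the next section. Plenty of p62 deposits with little tau, alongside bright control brain, suggests there is little of that tau epitope to detect. If you specifically need tau, try another clone or tyramide amplification. If you just need to show the inclusions, use p62 with TDP-43.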